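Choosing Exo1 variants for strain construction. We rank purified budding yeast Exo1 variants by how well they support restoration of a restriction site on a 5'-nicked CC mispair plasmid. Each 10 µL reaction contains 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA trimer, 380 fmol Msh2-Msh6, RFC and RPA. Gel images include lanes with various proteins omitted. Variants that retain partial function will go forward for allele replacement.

Use the lane containing Msh2-Msh6 but no nuclease as the zero for every variant.

1. Check the molar ratio of Msh2-Msh6 to PCNA trimer. Here it is about 1.3, enough for Msh2-Msh6 to nearly abolish strand displacement by Pol delta. This relies on PCNA interaction and does not require mispair binding.
2. Run the polymerase mix alone, with Msh2-Msh6, with Exo1, and with both. Expect product from the mix alone, almost none with Msh2-Msh6, and recovery with both.
3. Record mature product separately from total cut DNA. Displacement leaves a flap that slows one fragment, whereas mature repair gives both expected sizes.
4. Calculate relative activity from mature product as (variant − zero)/(wild type − zero). Do not subtract the polymerase-only yield. That background is suppressed in the variant reactions, so subtracting it could make a partly active variant look dead or even negative, and exclude the very alleles you want.
5. Confirm the zero by raising PCNA above Msh2-Msh6 in a spare nuclease-free tube. Returning product shows that the blank reflects suppression.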